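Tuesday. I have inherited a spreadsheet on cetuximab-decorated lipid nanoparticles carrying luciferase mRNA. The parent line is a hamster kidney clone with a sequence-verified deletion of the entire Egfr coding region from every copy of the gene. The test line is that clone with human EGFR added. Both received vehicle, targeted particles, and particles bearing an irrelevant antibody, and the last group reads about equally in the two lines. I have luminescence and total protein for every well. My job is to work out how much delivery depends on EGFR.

What I need is a fair estimate of the light the test cells would give without entry through EGFR. The parent line is the natural candidate.

That choice goes wrong when parental cells make an ortholog that the targeting antibody recognizes. Hamster kidney cells and cetuximab bring this to mind, since the antibody's failure to bind mouse EGFR does not rule out binding to hamster EGFR. Some of the supposed background could then be receptor-dependent, and I would have to block both lines with free cetuximab to separate it.

This parent has no Egfr coding sequence, though, and the test line was made from it. Neither can make hamster EGFR, so that route does not exist. The other requirement is similar nonspecific uptake, and the irrelevant-antibody wells already show that. I can use the ordinary subtraction with the data I have.

1. I will divide each well's luminescence by its protein, so that differences in cell number do not pass for differences in delivery.
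2. I will subtract each line's mean normalized vehicle value from its treated wells.
3. Within each run, I will average the targeted-particle wells, calling the test line's value E and the parent's value P.
4. I will calculate EGFR-dependent delivery as E − P and its share of the total as (E − P)/E.
5. I will summarize those values across independent runs, with their spread, and plot E and P alongside them so the size of the correction is visible.

In the write-up I will call P the EGFR-independent background. The methods paragraph will give the parent's genotype and mention the matching irrelevant-antibody signals, since those are the reasons the subtraction holds. There is nothing to send back to the bench, so I should finish this afternoon.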